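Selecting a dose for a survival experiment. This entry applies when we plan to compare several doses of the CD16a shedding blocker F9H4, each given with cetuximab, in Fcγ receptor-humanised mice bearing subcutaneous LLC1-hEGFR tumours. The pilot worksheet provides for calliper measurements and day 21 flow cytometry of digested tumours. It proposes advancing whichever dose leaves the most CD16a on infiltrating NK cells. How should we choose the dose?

Every CD16a value on the worksheet comes from the tumour, where this combination lowers CD16a on NK cells and macrophages even while inhibiting growth. Choosing the highest value could therefore favour a dose that does very little. The blocker's protection shows on blood NK cells.

1. Include isotype, cetuximab-only and blocker-only groups beside the combinations, with 7–10 mice each. Without the cetuximab-only group, you cannot tell what the blocker has prevented.
2. Inject intraperitoneally on days 5 and 6 after inoculation, then weekly. Use 0.1 mg of each antibody as a workable reference, and vary only the blocker across combinations so that differences can be attributed to it.
3. Take blood as well as tumours on day 21. This is the most important change, since one extra stain can reveal activity that the tumours miss.
4. Stain for viability, CD45.2, CD3ε, NK1.1, CD49b and human CD16. Use a non-competing clone, such as 3G8 if compatible, or rising blocker doses could mask the receptor.
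5. Calculate the percentage of NK cells positive for CD16a in each tissue. Do not rank doses on blood monocytes, which may have no loss to rescue.
6. Verify that cetuximab alone lowers the blood value below isotype, then see which doses prevent that drop. Without a drop, this readout cannot rank them.
7. Read rescue as systemic activity only. Staining cannot prove that cleavage is blocked, and blood does not show what a dose does inside the tumour.
8. If tumour values will influence the choice, digest blood aliquots with and without an ADAM17 inhibitor, because the unexplained tumour loss could arise during processing. Correct the processing if it lowers CD16a or erases rescue. Otherwise, check tumour occupancy before considering other explanations.
9. Compare the growth curves, since these measure efficacy. Advance a dose supported by both growth control and blood rescue, even if its tumour CD16a is low.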